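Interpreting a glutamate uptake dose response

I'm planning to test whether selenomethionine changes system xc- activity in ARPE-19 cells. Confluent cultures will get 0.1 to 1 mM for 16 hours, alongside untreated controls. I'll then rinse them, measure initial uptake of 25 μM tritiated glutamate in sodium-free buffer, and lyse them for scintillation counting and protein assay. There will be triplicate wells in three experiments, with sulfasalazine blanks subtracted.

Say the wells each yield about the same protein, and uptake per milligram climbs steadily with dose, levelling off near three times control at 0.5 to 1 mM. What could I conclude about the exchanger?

Let's imagine we reported stimulation and were wrong. What could have slipped past our controls? The obvious candidate is injury from millimolar selenomethionine, since a protein assay doesn't measure viability. But losing cells could triple uptake per milligram through the denominator only if about two-thirds of the protein disappeared, and ours is steady. Leaky cells would retain less glutamate, and nonspecific entry would also appear in the sulfasalazine blanks and be subtracted. Mild stress might induce the exchanger, but that would still be a real increase in activity.

Could we be measuring another carrier? Removing sodium silences the major alternative glutamate transporters, and we count only sulfasalazine-sensitive uptake. Another route would have to meet both conditions and grow to twice the entire control signal, which is unlikely.

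So we can conclude that 16 hours of selenomethionine increases system xc- activity in ARPE-19 cells dose-dependently, reaching a plateau of about threefold at 0.5 to 1 mM under these assay conditions. More xCT protein is a plausible explanation, but one glutamate concentration can't distinguish more transporter from higher affinity or a stronger drive for exchange. For that, we would add saturation kinetics and xCT expression measurements.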